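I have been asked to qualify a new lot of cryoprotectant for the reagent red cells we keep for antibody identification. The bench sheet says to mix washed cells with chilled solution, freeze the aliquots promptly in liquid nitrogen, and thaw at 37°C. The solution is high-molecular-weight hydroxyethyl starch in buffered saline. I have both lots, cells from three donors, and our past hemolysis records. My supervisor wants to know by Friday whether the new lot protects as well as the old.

Is there any reason to question mixing cold and freezing at once? There would be with a small ice recrystallization inhibitor like β-PMP-Glc. In red cells frozen slowly with reduced glycerol, it needs 5–10 minutes at room temperature, and without that it does worse than glycerol alone. The suspected reason, still unproven, is that it takes warmth and time to enter the cell or interact with its membrane.

My only protectant, though, is a large starch polymer. It stays outside the cells and works there, so it is in place once the suspension is evenly mixed. I have no uptake to wait for, and an incubation series would not help me compare lots.

I will follow the bench sheet. I will split each donor's cells between the lots, keep concentration, volume and handling identical, and measure hematocrit and both supernatant and total hemoglobin after thawing. Percent integrity is 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], with hematocrit as a fraction. Then I will judge the paired differences against our usual acceptance limit.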